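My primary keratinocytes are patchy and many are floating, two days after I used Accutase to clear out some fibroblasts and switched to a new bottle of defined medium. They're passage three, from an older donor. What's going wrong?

My best bet is that the Accutase loosened the keratinocytes along with the fibroblasts. Older donor cells recover slowly, and defined medium gives them little help reattaching. Some gaps will simply be where the fibroblasts were, but continued shedding suggests damage or a medium problem.

Today, collect the floaters, spin at about 200 g for five minutes and check them with trypan blue. If a fair share are alive, replate them in a small collagen-coated well. Feed the attached cells gently, using the old medium or another proven bottle, and add 10 µM Y-27632 to both for two or three days to help survival. Feed every other day and hold off splitting until they reach about 70 percent confluence. It's possible the enzyme also removed some of the flask's coating, if it had one, so if the replated cells spread well while the rest keep lifting, move those onto fresh collagen too.

The new bottle is the next suspect. Check that the supplement went in, that it is in date and that the calcium matches, usually 0.06 to 0.09 mM, since some versions come without it. The quickest test is to put spare keratinocytes that never saw Accutase into old and new medium for 48 hours. If only the new bottle causes trouble, replace it. If both look fine, the enzyme treatment is the likely culprit.

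Senescence comes third. It can appear by passage three in an older donor, though it would usually worsen the damage rather than cause sudden lifting. Small, tight cobblestone colonies that expand over the next few days mean the culture should recover, and marking a few under the flask makes them easy to follow. If you see only large, flat, vacuolated cells after a week, thaw an earlier passage onto collagen with Y-27632, or start a fresh isolation.

Next time, try 0.02 percent EDTA for the fibroblasts, watching under the microscope and rinsing as soon as they loosen, usually within a few minutes. If there are only a few, leave them, as they tend to grow poorly in low-calcium defined medium.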